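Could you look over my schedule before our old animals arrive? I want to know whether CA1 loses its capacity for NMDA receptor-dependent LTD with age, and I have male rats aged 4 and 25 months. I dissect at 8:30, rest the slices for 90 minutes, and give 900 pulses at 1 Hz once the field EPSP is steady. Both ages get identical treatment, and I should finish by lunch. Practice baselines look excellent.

Move your trains to between 13:30 and 15:30, which is 5–7 hours after dissection. This LTD takes hours to become fully expressible, and longer in aged slices, however steady the baseline. Around four hours, expect old slices to show half the adult LTD or less, a gap that can largely close by six. Identical schedules therefore cannot protect you.

Hold slices at 28–30°C in carbogenated solution containing 2.5 mM calcium and 1.5 mM magnesium. Record submerged at 25–28°C, allowing at least 10 minutes each for settling and baseline. Plan on two slices per rig, balancing train times across ages. Calculate percentage LTD as 100 × (1 − slope at 30–40 minutes after the train / baseline slope).

These timings come from one laboratory, so first plot pilot LTD against time since dissection and confirm that both ages have plateaued. Check that 80 µM D-APV blocks it there. For broader claims about aging, also report 3–5 hours separately, since nobody knows which window better represents the living brain.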